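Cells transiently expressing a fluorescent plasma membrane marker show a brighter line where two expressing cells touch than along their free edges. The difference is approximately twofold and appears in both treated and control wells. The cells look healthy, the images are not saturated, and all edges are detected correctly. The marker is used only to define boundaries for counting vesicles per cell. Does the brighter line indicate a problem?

No, that is what you should expect. Where two expressing cells touch, their plasma membranes lie too close together for the microscope to resolve, so you see two labeled membranes as one line with about twice the signal.

Since the boundaries are detected correctly and marker intensity isn't part of your measurement, no correction is needed. Carry on counting vesicles with the same settings for treated and control wells.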